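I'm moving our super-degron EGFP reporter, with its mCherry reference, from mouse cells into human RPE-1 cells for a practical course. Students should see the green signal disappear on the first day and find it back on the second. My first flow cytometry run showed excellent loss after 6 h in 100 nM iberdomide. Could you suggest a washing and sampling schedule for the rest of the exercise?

The fluorescence you see after washing reflects new synthesis minus whatever degradation continues, and the earlier dose affects that balance. In mouse cells, 100 nM or more gives a rise at 3 h followed by a drop at 6 h, possibly because drug lingers. One extra wash does not seem to prevent it. Around 10 nM depletes at almost the same pace yet lets the signal settle near 70% from 3 h to 24 h.

Human cells can be 10–100 times more sensitive, so even 10 nM may be excessive. Before the course, test 0.03, 0.1, 0.3, 1, 3 and 10 nM for 6 h. Rinse into fresh medium, keeping washed vehicle wells and continuously dosed wells for comparison. Measure before treatment and at 0, 3, 6 and 24 h after rinsing. From geometric means of mCherry-positive cells, express (EGFP − background)/mCherry as a fraction of vehicle.

Give students the lowest concentration that clearly dims the cells and maintains its 3 h recovery at both later times. Tell them to expect an incomplete return.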